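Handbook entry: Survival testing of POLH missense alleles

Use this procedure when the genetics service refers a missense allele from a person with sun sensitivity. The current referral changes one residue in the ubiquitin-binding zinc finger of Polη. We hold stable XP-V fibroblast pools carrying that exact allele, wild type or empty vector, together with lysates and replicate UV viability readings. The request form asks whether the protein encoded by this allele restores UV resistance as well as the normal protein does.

These readings arise because XP-V cells lack functional Polη and tolerate UV poorly, especially in caffeine. An introduced protein restores resistance to the extent that it folds, enters the nucleus, reaches chromatin and copies past lesions. Survival reflects all of those steps together.

That becomes a problem when a point mutant stands in for the loss of one activity. A mutated zinc finger can do more harm than a missing one, so estimating the need for ubiquitin binding calls for a nuclear-targeted truncation, chromatin fractionation and tests of redundancy with the PCNA-binding motifs. This referral, however, asks about the allele itself. Any harm the substitution causes, including poor chromatin accumulation, belongs in the answer. Use the ordinary three-way comparison.

1. Verify the construct against the referral, because different substitutions at one position can behave differently.

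2. Immunoblot the lysates. If the variant is scarce, check its transcript level and an independent pool, so that poor delivery is not mistaken for a property of the protein.

3. Confirm that all three pools were assayed together with the same UV doses and caffeine treatment, since both affect killing.

4. Normalize each pool to its own unirradiated wells to remove differences in seeding and growth.

5. Fit each curve and find the dose leaving 37% survival. Require clear separation between wild type and vector, because that gap sets the scale.

6. From those doses, calculate rescue lost as (wild type − variant)/(wild type − vector). Zero means normal rescue, and one means none. Give the spread across independent runs so that readers can judge small differences.

7. Report the value as the effect of this allele under ectopic expression in fibroblasts. Leave the mechanism unassigned, because the assay does not identify it and the service has not asked for it.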